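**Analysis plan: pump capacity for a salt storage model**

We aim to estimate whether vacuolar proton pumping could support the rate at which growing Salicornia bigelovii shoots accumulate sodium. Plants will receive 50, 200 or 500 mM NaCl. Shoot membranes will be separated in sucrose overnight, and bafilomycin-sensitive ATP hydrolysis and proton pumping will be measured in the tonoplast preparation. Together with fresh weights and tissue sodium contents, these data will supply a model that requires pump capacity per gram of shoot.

An activity per gram of shoot arises from two things: the activity present in the tissue and the share of the membrane that reaches the assay. Any tonoplast discarded along the way will look like missing pump capacity. In overnight sucrose gradients, tonoplast from these shoots bands around 1.12 g/mL, or 26–31% sucrose, at low and high salinity alike. Taking the usual fraction above 22% sucrose could thus make adequate pumping appear insufficient, and no established loss factor exists to correct for it. We will instead proceed as follows.

1. We will weigh each harvest, homogenize it in buffer matched to sap osmolality with sucrose, and sediment microsomes at 100,000 × g. Carbonate and urea treatments will be omitted to preserve sealed, working vesicles.

2. A recorded proportion of the microsomes will be centrifuged on a continuous 20–45% sucrose gradient at 100,000 × g for 14 hours at 4°C.

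3. We will recover twelve fractions of 2 mL and determine their densities by refractometry.

4. Each fraction will be immunoblotted, within the linear detection range, for V-ATPase, plasma membrane H⁺-ATPase and the thylakoid protein PsbA. The latter two will document overlap, as the tonoplast will be enriched rather than pure.

5. Equal-protein signals measure enrichment alone, so each V-ATPase signal will be multiplied by the fraction's total protein divided by the protein loaded. Dividing that value by the sum for all fractions will give the fraction's share.

6. Adjacent fractions covering the V-ATPase peak will be pooled and assayed. Their summed shares will give the pool's recovery within the gradient.

7. Capacity per gram will be estimated as total pool activity divided by the product of pool recovery, proportion of microsomes loaded and shoot fresh weight.

We will enter this value into the model as extractable pump capacity and compare it with the demand from sodium accumulation at each salinity.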